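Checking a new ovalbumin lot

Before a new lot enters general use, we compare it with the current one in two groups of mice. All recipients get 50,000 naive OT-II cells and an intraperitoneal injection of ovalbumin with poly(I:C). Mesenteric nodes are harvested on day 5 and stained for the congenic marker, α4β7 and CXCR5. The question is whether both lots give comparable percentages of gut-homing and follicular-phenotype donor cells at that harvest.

1. Keep the transfer as written. Giving 50,000–200,000 cells instead of 5,000 raises the mesenteric α4β7+ fraction on day 3, but the doses converge by day 5. This assay is read on day 5, so it needs no additional low-dose arm. CXCR5+ frequency has no detectable dependence on these doses either.

2. Set the acceptable difference between lots beforehand, so that the results cannot influence the standard.

3. Randomize recipients and use one donor suspension and one poly(I:C) preparation. This leaves the ovalbumin lot as the only planned difference.

4. Stain both groups together and gate live, single, congenically marked CD4 cells. Use fluorescence-minus-one controls to help place the marker gates, because dim staining makes boundaries hard to judge by eye.

5. Calculate both percentages for each mouse, since the animal is the unit of replication. Subtract the current-lot mean from the new-lot mean and attach a confidence interval.

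6. Accept the lot if both intervals lie within your limits. Record the percentages without adjustment, together with the harvest day to which they apply.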